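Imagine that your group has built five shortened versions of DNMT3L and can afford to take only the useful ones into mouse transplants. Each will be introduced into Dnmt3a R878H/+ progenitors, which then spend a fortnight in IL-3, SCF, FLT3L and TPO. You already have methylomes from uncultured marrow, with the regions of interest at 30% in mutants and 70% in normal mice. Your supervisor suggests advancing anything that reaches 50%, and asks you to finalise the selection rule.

Hypomethylated progenitors that still have working DNMT3A regain part of their methylation in cytokine culture, even when the vector carries nothing. That includes R878H heterozygotes, since the dominant-negative protein leaves some activity. We think it happens because progenitors make plenty of DNMT3A and culture keeps them making it. So a completely dead construct might reach your supervisor's threshold, and you would spend months transplanting it.

Let us build a better rule. Start with genotype. These cells should drift upward, as should Dnmt3b-null cells, whereas Dnmt3a-null cells should hardly move.

Next, fix your regions from the comparison of fresh mutant and fresh normal marrow, and score that same set in every arm. Call the two means M and W. Any sample's fractional correction is (sample − M)/(W − M).

Now comes the step that decides everything. Predict the control as C = M + f(W − M), where f is the correction from culture alone. Measure f with empty vector over the whole fortnight. If you cannot, take 0.25 to 0.5 as a planning guess. Here that gives 40% to 50%, and you can see that the threshold may be no higher than the background.

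Then choose your replication using the upper value. The best you can reasonably expect is wild type, which leaves 20 points where you thought you had 40. With constant variance, sample size grows by 1/(1 − f)², so about fourfold, and partly active constructs need more still.

Finally, rank the constructs by (treated − C)/(W − C), with C now measured alongside them, and advance those convincingly above zero. Include wild-type DNMT3A to show that rescue is possible. Test the winners in Dnmt3a-null cells, where a cofactor should do nothing. Should those null controls rise, inspect coverage over the deleted exons for cells that escaped deletion.

Bear in mind that the evidence is limited and the mechanism is inferred. The transplants will need their own measured baseline.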